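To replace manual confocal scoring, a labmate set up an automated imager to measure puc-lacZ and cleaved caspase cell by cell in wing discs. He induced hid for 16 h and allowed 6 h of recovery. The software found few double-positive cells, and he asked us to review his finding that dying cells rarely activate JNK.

Most people would first lower the detection threshold, but that cannot restore reporter lost late in apoptosis. His long pulse favors signal in survivors on any instrument. He should repeat with 6 h at 30 °C and 6 h at 18 °C, accepting less death to reveal puc-lacZ in both dying and surviving cells. Fixing straight after that pulse would be too early, since the reporter follows caspase by hours. These timings are approximate, so he should check them against end-of-pulse discs and identically shifted discs without hid.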